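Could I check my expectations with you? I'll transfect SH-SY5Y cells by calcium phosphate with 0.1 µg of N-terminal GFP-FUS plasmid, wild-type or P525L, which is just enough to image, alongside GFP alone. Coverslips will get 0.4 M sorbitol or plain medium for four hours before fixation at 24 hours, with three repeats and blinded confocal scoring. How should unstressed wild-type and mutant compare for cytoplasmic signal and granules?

The comparison turns on nuclear import. FUS carries a C-terminal PY nuclear localisation signal recognised by transportin, and P525L greatly weakens that interaction. An N-terminal GFP leaves the signal accessible, and both constructs share the tag and transfection procedure.

Extra FUS could itself cause mislocalisation or condensation. This error would not necessarily cancel, because the same total expression puts much more mutant protein in the cytoplasm, and GFP alone does not control for FUS self-association. To erase the contrast, however, expression would have to overwhelm wild-type import in much of the population. That is unlikely at 24 hours with barely enough plasmid for imaging. Calcium phosphate delivers uneven doses, so occasional bright cells may show aggregates, but comparing cells of similar total fluorescence deals with this.

Transfection might also leave the nominally unstressed cells mildly stressed, which would preferentially reveal granules with the cytoplasmic mutant. In healthy cultures this should affect a minority of cells, and it would not explain a widespread shift in diffuse signal. Staining for G3BP1 or TIA-1 would establish whether any puncta are stress granules.

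Unstressed wild-type GFP-FUS should therefore be almost entirely nuclear, with little cytoplasmic signal and few or no cytoplasmic granules. P525L should show clearly more cytoplasmic signal while retaining some in the nucleus. Much of that signal should be diffuse, with granules in a subset of cells, more often than with wild-type and especially at higher expression. GFP alone should be diffuse throughout both compartments.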